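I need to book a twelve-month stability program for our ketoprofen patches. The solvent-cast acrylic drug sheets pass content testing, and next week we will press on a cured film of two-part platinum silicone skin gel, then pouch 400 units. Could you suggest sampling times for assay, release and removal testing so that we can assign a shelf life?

Change the assembly before filling the chambers, or you may spend a year storing patches that leave their gel on the skin. Precured silicone can bond poorly to acrylic. Dry the sheets below 1% solvent so the gel can set, coat them with liquid silicone at 15–20 mg/cm², and cure in place at 80 °C for 20 minutes. A 10 mg/cm² coat is marginal. Ketoprofen needs its own trial, so confirm cure, clean peeling, content and release first. Then sample at 0, 3, 6, 9 and 12 months.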